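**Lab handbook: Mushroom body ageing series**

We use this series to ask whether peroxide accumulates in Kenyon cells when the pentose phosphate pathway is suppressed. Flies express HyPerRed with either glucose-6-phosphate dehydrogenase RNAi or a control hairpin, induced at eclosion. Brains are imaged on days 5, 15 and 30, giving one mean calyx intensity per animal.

1. Include sensorless brains at every age. Prolonged knockdown may darken HyPerRed more than ageing does, falsely suggesting less peroxide.
2. Challenge permeabilized brains of every genotype and age with peroxide, starting at 600 µM. Evidence for sensor loss is limited, and its onset is unknown.
3. Compare only ages at which all groups are visible and responsive. Tally dark brains as unmeasurable, because darkness does not measure stress.
4. Stain reserved old brains for 4-hydroxynonenal and divide by N-cadherin staining, because this damage readout needs no working sensor.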